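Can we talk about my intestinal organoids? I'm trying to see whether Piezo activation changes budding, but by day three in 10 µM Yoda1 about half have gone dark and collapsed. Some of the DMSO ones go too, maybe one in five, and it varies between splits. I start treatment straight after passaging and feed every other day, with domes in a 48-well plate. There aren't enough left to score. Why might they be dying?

My best bet is that 10 µM Yoda1 is too much for freshly passaged fragments. Losing one in five controls suggests they're already stressed, and sustained calcium entry could finish them off. I'd consider these causes, in order:

- The exposure is too strong or too early. Let them recover for 48 hours, then try 1 to 3 µM. Yoda1 is also poorly soluble, so mix it thoroughly into warm medium and check for crystals.
- Passaging is too rough or too late, which would explain the variation between splits. Split before the lumens darken, keep fragments crypt-sized, and give every group 10 µM Y-27632 during recovery. Wash it out before treatment, because ROCK inhibition affects budding.
- There's too much DMSO. Keep it at or below 0.1% and match it across wells. A 1 mM stock would be giving you 1%.
- The culture conditions are marginal. Use fresh growth factors, keep domes around 20 to 25 µL under 250 to 300 µL of medium, and fill the outer wells with PBS to limit evaporation.

One plate from a single split should separate these. Run untreated, DMSO, and 1, 3 and 10 µM Yoda1 in triplicate, starting either immediately or at 48 hours. Death that rises with dose points to Yoda1, and rescue by the later start points to timing. If DMSO does worse than untreated, the solvent is contributing, while equal losses in both implicate the split or medium.

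Photograph the same fields daily and score buds after 48 and 72 hours of treatment, aiming for at least 50 organoids per condition. Report survival alongside budding, since selective death can look like a budding effect.

If even low doses kill established organoids, try daily pulses of one to two hours, with matching medium changes for the controls.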